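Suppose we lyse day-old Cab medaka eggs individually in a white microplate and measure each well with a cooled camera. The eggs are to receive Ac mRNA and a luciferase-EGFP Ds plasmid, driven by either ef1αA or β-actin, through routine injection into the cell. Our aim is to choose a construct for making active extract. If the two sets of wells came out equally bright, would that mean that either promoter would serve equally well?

It would mean only that they perform alike in the cytoplasm. To see why that does not settle the choice, follow the light back to its source.

First, within the camera's linear range, a well's signal is background plus a term proportional to the active luciferase in it. Imaging single eggs changes nothing about what those eggs contain.

Second, whole-egg lysis collects enzyme from both the embryo and everything around it. The best site for expression in embryonic cells, the cytoplasm, therefore need not be the best site for filling a well.

Third, site and promoter interact. With Ac mRNA, the ef1αA plasmid gives three to four times as much activity per unit of total protein in fluorescent eggs when it goes into the yolk. The extra probably comes from protein outside the embryo proper. The β-actin plasmid gains nothing, and in the yolk it trails ef1αA about fivefold. A cytoplasmic tie hides this difference.

Fourth, dead eggs cost work and supply nothing. Expect about seven in ten to survive yolk injection, against eight in ten for the cytoplasm. The useful quantity is therefore:

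Yield = (summed signal from harvested eggs − number harvested × mean signal of an uninjected egg) ÷ number originally injected.

The percentage of fluorescent eggs cannot replace this, since most survivors fluoresce even when yield is poor.

The procedure follows from these steps. Mix the ef1αA plasmid at 10 ng/µL with Ac mRNA at 100 ng/µL. Split a one-cell clutch, injecting 2–4 nL into the yolk of some eggs and an equal volume into the cytoplasm of others, and leave the rest uninjected. Incubate for a day at 28°C, lyse the fluorescent eggs and the controls, and calculate the yield. Repeat on a few clutches, and adopt ef1αA in the yolk if it comes out ahead.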